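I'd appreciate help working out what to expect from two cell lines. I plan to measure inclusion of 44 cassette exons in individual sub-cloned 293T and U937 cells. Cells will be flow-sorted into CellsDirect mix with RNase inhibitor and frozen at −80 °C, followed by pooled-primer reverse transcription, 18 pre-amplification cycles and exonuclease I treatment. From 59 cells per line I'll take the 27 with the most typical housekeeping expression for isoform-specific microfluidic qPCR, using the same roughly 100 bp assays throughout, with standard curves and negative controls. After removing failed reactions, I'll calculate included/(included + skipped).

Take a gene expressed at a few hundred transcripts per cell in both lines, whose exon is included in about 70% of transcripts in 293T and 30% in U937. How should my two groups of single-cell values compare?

Start with how many molecules each measurement rests on. A cell with 300 transcripts would contain about 210 included and 90 skipped copies in 293T, and the reverse in U937. Even if only a fifth became amplifiable cDNA, you would sample about 60 molecules, around 18 of them the minor isoform. Dropout should therefore be rare, and sampling would give a standard deviation of roughly six percentage points per cell. Variation in qPCR and real differences between cells will add to that.

Could the workflow favour one isoform enough to mislead you? Sorting and lysis are unlikely to discriminate between them, and selection on housekeeping genes does not directly select for exon inclusion. Removing failed reactions matters when one isoform is near the detection limit, which should not apply at this abundance. Unequal reverse transcription or pre-amplification is more plausible, because small efficiency differences compound over 18 cycles. However, short, similarly sized amplicons limit this, and standard curves account for differences at the qPCR step.

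Any remaining assay bias is also shared by the two lines, so it multiplies their included-to-skipped ratios by the same factor. Even a twofold preference for the included form would give about 82% and 46%, while a twofold preference for the skipped form would give about 54% and 18%. The absolute values would move, but the order and a large gap would remain.

You should see two clearly separated groups, with 293T cells centred near 0.7 and U937 cells near 0.3. Unless the cells within a line differ greatly in their splicing, each group should form a single cluster with little overlap, and 27 cells per line will be ample to show the higher inclusion in 293T.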